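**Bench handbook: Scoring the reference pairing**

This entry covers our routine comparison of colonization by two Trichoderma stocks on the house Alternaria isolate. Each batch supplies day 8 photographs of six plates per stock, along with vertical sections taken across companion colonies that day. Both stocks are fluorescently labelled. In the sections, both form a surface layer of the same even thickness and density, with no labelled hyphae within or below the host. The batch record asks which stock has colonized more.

1. **Score this pairing from its photographs.** Coverage fails when Trichoderma travels under the host or packs more mycelium into the same area, and those cases need absolute qPCR on the entire host colony. Our sections show neither, so covered area is a fair basis for comparison.

2. **Set the scale and outline the Alternaria colony.** Trichoderma outside this boundary is growing on free agar and does not count.

3. **Trace the Trichoderma inside the outline.** Apply one edge rule to coded images, so that expectations do not influence the tracing.

4. **Record the covered area and its percentage of the colony.** Keeping both prevents a smaller host colony from being mistaken for more overgrowth.

5. **Compare stock means with a confidence interval.** Enter one value per plate, because repeated tracings of a plate are not independent replicates.

6. **File the section images with the scores.** They support the use of area for these stocks on this host at this age. Growth habit can differ on another host, which would need its own sections.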